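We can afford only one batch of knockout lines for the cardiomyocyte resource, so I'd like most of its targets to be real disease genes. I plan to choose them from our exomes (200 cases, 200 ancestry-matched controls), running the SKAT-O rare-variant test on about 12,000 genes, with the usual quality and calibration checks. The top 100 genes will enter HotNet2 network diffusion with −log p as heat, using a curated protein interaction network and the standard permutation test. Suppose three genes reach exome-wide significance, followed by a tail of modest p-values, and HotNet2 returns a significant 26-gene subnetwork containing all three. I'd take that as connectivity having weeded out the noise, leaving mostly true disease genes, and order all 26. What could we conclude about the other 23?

Start with what your top 100 would contain. With 12,000 well-calibrated tests, chance alone gives about 100 genes with p below 0.008. Ancestry matching and quality checks protect against systematic bias, but they don't remove that tail, and 200 cases give little power for most rare-variant effects. Beyond your three hits, much of the list could therefore be noise.

Connectivity would filter that noise if false genes rarely joined a subnetwork. But HotNet2 links genes by the heat they exchange, which depends on both score and network position. Using base-ten logs, your three hits would have heats of about 5.4 or more, while even chance entries would carry about 2 to 4. Strong hits can thus anchor a component whose other members are lucky genes lying nearby. Curated networks add to this risk, because well-studied disease proteins have more recorded partners. HotNet2's requirement for strong connectivity in a directed graph limits simple hub artefacts, but it cannot tell whether a neighbour's heat is real.

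Nor does the permutation test settle that. It asks whether there are more subnetworks of a given size than expected under randomization. A real core with passengers attached could pass, as could a module of mostly real genes. Finding 26 of your 100 together may well reflect relevant biology, but the test supplies no error rate for individual members.

You could conclude that the other 23 are candidates with modest association signals and network proximity to your hits. You couldn't conclude that most are disease genes. Even if all three hits are real, you need eleven of the 23 to make a majority, and nothing here establishes that.

With only one batch, I wouldn't order all 26 on this result. First check the candidates against independent human genetic evidence, such as rare-variant burden in a separate cohort or segregation in families. Then order the three hits plus those that gain support, even if that makes the batch smaller.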